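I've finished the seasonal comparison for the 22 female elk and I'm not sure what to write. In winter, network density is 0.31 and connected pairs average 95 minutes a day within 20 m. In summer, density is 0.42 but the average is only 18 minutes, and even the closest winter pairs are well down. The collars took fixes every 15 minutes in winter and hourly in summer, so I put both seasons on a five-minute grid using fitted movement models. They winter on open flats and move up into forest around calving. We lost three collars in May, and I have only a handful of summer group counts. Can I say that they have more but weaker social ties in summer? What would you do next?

Not yet, because sampling alone could produce that pattern. Interpolating hourly fixes can separate true companions, since each track is smoothed on its own, and create brief false contacts. Forest also adds GPS error. A five-minute grid doesn't make the seasons comparable.

1. Keep only females tracked in both seasons, thin winter to hourly, and compare the proportion of simultaneous observed fixes within 20 m over equal periods.
2. Run the thinned winter data through your model pipeline, refitting the models. If winter starts resembling summer, processing is contributing. Check modelled against observed rates pair by pair, since close pairs have the most contacts to lose.
3. Repeat the first comparison at 50 and 100 m, and separate out calving, when females really do withdraw.

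If the pattern survives, write that "females were near more collared individuals in summer, but spent less time near each." Otherwise, report the difference as unresolved. Your group counts are too few to decide it.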